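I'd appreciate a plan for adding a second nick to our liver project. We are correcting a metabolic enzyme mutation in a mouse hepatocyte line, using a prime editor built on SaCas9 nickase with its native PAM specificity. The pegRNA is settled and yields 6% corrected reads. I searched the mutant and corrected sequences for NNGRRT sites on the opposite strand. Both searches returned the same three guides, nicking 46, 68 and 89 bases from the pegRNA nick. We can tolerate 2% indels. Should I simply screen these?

Yes, screen those three as ordinary PE3 guides.

With an SpCas9 editor, I would hold off if a search returned only distant sites. That enzyme weakly accepts NAG as well as NGG, so a standard search can overlook a guide that covers the edit and nicks mainly after correction, causing fewer indels. Your editor uses SaCas9, which has its own PAM requirements, and the NAG allowance does not transfer to it. You searched with the appropriate motif and included the corrected allele, so an edit-specific guide with that PAM would already have appeared.

First, clone the three spacers into an SaCas9 guide scaffold, using your normal spacer length for that enzyme. Their distances are reasonable starting points.

Second, deliver each with the editor and pegRNA to replicate wells. In the same run, include untreated wells and wells receiving only the editor and pegRNA. Keep the editor dose and harvest time constant across treated wells.

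Third, amplify a region containing the edit and all the nick positions, and sequence it. Count a read as correct only if it has the intended change and no indel. Tally indels separately, because these guides can nick uncorrected DNA at the same time as the pegRNA does.

Fourth, calculate correction as (treated − baseline)/(1 − baseline). Here, treated is the fraction of correct reads in the test sample, and baseline is that fraction in untreated cells.

Fifth, retain guides that stay below 2% indels and give more correction than the pegRNA alone. Low indels by themselves could just mean an inactive guide. Of those retained, take forward the one with the most correction relative to indels.

If all three fail, use the pegRNA without a second nick.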